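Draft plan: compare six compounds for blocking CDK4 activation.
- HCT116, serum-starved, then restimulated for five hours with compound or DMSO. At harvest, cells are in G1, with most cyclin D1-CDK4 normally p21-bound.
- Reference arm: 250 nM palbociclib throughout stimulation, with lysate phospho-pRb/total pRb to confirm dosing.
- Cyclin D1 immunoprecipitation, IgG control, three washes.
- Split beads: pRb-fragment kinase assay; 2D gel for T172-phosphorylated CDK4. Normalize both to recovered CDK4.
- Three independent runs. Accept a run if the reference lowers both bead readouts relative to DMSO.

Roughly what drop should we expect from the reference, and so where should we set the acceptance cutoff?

Palbociclib inhibits CDK4 by reversibly occupying its ATP site. In cells, that lowers pRb phosphorylation, so the lysate measurement is a sound dosing control. The two bead readouts ask different questions, however, and neither has to follow it.

The kinase assay measures what the recovered complex can do after lysis, three washes and addition of fresh ATP. Free drug is gone by then, and bound drug has had time to dissociate. Moreover, p21-bound CDK4 binds palbociclib poorly, so much of the precipitated material may never have carried it. T172 phosphorylation is performed by an upstream activating kinase, principally CDK7, which palbociclib does not meaningfully inhibit at 250 nM. Blocking the output of CDK4 gives no direct reason for that phosphate to disappear. Any drug-induced change in complex stability or p21 association could even raise the bead signals.

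An indirect drop through cell-cycle arrest is also unlikely, since both arms are still in G1 at five hours. Normalizing to recovered CDK4 removes differences in yield, and the IgG control defines background, but neither can create an effect that the reference lacks. I would expect little or no decrease in either readout, so there is no defensible cutoff. The draft rule would probably reject good runs and accept those with favourable noise. The same washout applies to your six compounds, so unchanged beads would argue against blocked activation without excluding reversible catalytic inhibition.

Keep palbociclib solely as the lysate control, and remove it from the bead acceptance rule. For the beads, use a selective CDK7 inhibitor throughout restimulation, since it acts on the activating step and a missing phosphate will survive washing. Pilot that reference against DMSO before running the six compounds. If both readouts fall clearly beyond replicate scatter, set the cutoff between the two observed ranges. If they do not, resolve the reference dose or assay sensitivity before screening, because a negative compound result would not yet be interpretable.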